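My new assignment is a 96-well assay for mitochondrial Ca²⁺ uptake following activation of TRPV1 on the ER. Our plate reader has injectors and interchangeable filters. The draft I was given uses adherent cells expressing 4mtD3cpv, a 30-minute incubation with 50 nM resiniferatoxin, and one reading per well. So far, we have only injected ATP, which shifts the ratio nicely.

A ratio appeals to me because cell numbers vary between wells. But a plate reader faces the same biology as a microscope: SERCA opposes the trickle from the ER, leaving a matrix increment that 4mtD3cpv may miss even though it detects ATP's surge. I will express the more sensitive mito-R-GECO1 and normalize each well to itself.

The endpoint has to go too. At half an hour, matrix Ca²⁺ can be below where it started. I will read a few wells at a time, every 5 seconds, before injection and for several minutes afterward, in Ca²⁺-free buffer with 1 mM EGTA. Since 50 nM may do nothing, my dose series will extend to 10 µM.

After subtracting blanks, I will divide the change in fluorescence by baseline and compare it with vehicle injections. A final 1 µM ionomycin addition will test responsiveness, while antagonist wells and a matrix pH probe will test my interpretation. I cannot assume that this small signal survives averaging over a well, so I will verify it by microscopy before scaling up.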